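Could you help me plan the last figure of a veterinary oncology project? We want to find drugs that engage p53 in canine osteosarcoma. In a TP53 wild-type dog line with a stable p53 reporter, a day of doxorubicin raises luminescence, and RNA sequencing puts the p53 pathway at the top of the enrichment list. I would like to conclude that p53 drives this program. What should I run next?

Make a p53-knockout version of that line your priority. Doxorubicin destabilizes nucleosomes as well as breaking DNA, and chromatin damage can activate your reporter without p53. At least one intercalator induces endogenous targets that way too, so enrichment does not provide independent confirmation. The evidence comes from a few human lines and labs disagree, so you need to test it in dog cells.

1. Combine several knockout clones and confirm that drug-treated cells lack p53, using an antibody that recognizes the canine protein.
2. Titrate doxorubicin finely in parental and knockout cells, measuring the reporter and target transcripts.
3. Run bleomycin, which spares nucleosomes and should light up only parental cells. Aclarubicin should light up both lines.
4. Express light output per cell, confirm that it exceeds background, and calculate both the ratio to vehicle and the difference from vehicle. Equal ratios can conceal very different outputs.

Attribute to p53 the responses that knockout abolishes. Whatever survives has a p53-independent component, although p53 may still contribute in parental cells. Follow that up with chromatin fractionation for histone loss, alongside γH2AX.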